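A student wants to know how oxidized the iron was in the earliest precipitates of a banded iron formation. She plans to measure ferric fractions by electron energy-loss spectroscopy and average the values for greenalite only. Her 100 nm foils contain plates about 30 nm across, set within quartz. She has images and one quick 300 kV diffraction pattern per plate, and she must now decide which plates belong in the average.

**1. Can her existing patterns select the plates?**

They cannot do so reliably. Most of the diffracting material is quartz, and electrons scattered by both lattices produce extra spots at g(mineral) ± g(quartz). Ignoring known quartz positions leaves those extras, so misidentified plates could enter her average.

**2. How does she obtain patterns she can trust?**

She uses the beam to amorphize quartz, which disorders before greenalite does. After calibrating and saving an initial pattern, she illuminates the full selected area at imaging intensity, avoiding a focused probe, until quartz leaves just a halo near 4 Å. Genuine mineral spots keep their positions. She then records each plate edge-on, requiring the roughly 23 Å superlattice and the 7.2 Å basal reflection, since other layer silicates share the latter. Dose thresholds are unmeasured, so she practises on a disposable plate.

**3. When should she measure valence?**

She measures it before the treatment, with a defocused probe, because iron can change oxidation state while diffraction persists. She identifies the same plates afterwards and averages only those confirmed.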